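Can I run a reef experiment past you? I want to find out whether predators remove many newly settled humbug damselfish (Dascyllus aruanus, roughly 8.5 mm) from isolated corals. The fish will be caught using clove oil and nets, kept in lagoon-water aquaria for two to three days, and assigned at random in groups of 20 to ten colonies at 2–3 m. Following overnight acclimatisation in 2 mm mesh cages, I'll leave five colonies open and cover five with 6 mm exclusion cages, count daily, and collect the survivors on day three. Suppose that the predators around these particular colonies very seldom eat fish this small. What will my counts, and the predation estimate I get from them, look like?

At 8.5 mm these fish are delicate, so my first thought is whether clove oil, holding and transfer could cause losses that look like predation. For that to bias your estimate, handling would have to remove more fish from open colonies than from caged ones. Here all the fish get the same treatment and are then assigned at random, so handling deaths should fall about equally on both groups. The days in aquaria and the night under fine mesh also let the acute effects pass before you start. Impaired fish could be easier to catch on open colonies, but that needs predators that take fish of this size, and yours very seldom do. Handling may lower overall survival somewhat, but it will not create an appreciable predation signal.

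You should therefore see similar counts in the two treatments, probably staying fairly close to 20 per colony, with a few fish disappearing from each over the three days. The exact background loss can't be predicted, but the open and caged survival curves should largely overlap, and the final collection should confirm that.

Take your starting count when the 2 mm cages come off, and estimate predation as the proportion lost from open colonies minus the proportion lost from caged ones. As an illustration, if open colonies average 17.6 survivors out of 20 and caged colonies average 17.8, the losses are 12% and 11%, giving an estimate of one percentage point. Chance could just as easily make it slightly negative.

Use colonies as your replicates, five per treatment, and report the confidence interval, which will most likely span zero and will not exclude a small effect. Your estimate will be near zero, correctly indicating that predators remove few of these settlers from these corals over three days.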